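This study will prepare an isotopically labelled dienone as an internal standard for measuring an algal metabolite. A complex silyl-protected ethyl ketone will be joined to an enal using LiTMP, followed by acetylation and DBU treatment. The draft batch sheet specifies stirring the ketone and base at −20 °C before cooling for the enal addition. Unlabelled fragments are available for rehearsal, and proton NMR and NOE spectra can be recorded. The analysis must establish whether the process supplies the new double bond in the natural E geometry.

The hold at −20 °C is above the −30 °C level beyond which enolization can compromise the final alkene geometry. We will therefore not assume that DBU converts all adducts to E, or that cooling before the addition undoes the warming. Our planning estimate for the draft conditions is 3:1 E/Z. That estimate comes from limited experience with saturated aldehyde chemistry and is unverified for enals, although cold enolization does work with an enal.

1. We will set up two unlabelled portions of ketone in THF at about 0.05 M. Each will receive LiTMP (2 equivalents) dropwise at −78 °C and stir for 30 minutes.
2. One will spend 20 minutes at −50 °C, our intended production condition, and the other 20 minutes at −20 °C. Internal temperatures will be logged.
3. Both will be recooled to −78 °C, stirred with enal (1.5 equivalents) for 2 hours, and quenched with aqueous bicarbonate. After chromatography, the adducts within each run will be pooled.
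4. Each pool will receive acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes, followed by pH 7 buffer and purification.
5. Elimination will use DBU (35 equivalents) in THF overnight at room temperature, with a pH 7 quench. Neither run will be judged before this stage.
6. We will calculate the E fraction as the E β-vinyl integral divided by the sum of the E and Z integrals. Crude spectra will be used because purification can change the ratio. E is expected downfield, near δ 7.0, and will be confirmed by an NOE between the α-methyl and γ-proton.

Any homoallylic alcohol in the enal will be protected as a TBS ether, since a benzoate can eliminate to a triene. Labelled material will be committed once the cold run shows high E selectivity, budgeting for roughly 60–65% after purification. Any production enolate exceeding −30 °C will be flagged for isomer separation or repetition.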